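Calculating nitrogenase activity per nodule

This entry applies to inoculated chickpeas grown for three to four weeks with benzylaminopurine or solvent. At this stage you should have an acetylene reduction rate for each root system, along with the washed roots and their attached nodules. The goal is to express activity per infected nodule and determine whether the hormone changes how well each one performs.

1. Take the denominator from stained sections, even when the structures are pink inside. Mature cytokinin-induced chickpea pseudonodules can be pink and have peripheral vasculature while lacking rhizobia. Including them makes each true nodule seem less active.
2. Count all swellings and section them centrally, or take a random sample from each plant. Selecting by colour would bias the fraction.
3. Use 0.05% toluidine blue at pH 4.4. Adjust the timing until inoculated solvent-treated references are distinct from uninoculated hormone-treated ones. Keep uninoculated solvent controls to expose contamination.
4. Accept structures with large central cells whose contents stain dark purple. Reject those showing only smaller, unstained interiors over several sections, since walls stain regardless. Mark decayed ones unscorable.
5. Calculate activity per infected nodule as plant rate ÷ (total swellings × infected fraction). Use that plant's own fraction, because treatment may alter it. Staining establishes infection, while the gas assay supplies activity.
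6. Record colour beside each score. Support for pink pseudonodules is sparse, and this checks whether colour misleads in your material.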